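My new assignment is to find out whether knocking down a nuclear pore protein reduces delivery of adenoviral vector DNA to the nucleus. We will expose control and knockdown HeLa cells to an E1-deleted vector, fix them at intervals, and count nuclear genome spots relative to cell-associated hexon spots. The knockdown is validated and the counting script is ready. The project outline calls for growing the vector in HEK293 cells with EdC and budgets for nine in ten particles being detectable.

The delivery estimate depends on what happens in the producer cells. EdC gives no useful adenoviral labeling in HEK293, so both groups would probably show almost no nuclear genomes, hiding any knockdown effect. I have no basis for nine in ten.

I will have the stock labeled with 5-vinyl-2′-deoxyuridine (VdU) from 4 hours after infection through harvest. A HEK293 coverslip pilot will settle the dose, up to 50 µM, by checking infectious yield and confirming VdU-dependent signal at sites of viral DNA-binding protein.

Detection requires acridine orange–6-methyl-tetrazine, which reacts quickly because it intercalates. An ordinary tetrazine could leave me with blank images again. Once samples are fixed, quenched, permeabilized, and stained for hexon in far-red, they get fresh probe at 50 µM in PBS for 4 hours at 37°C.

Before measuring delivery, I will count the share of hexon spots that are probe-positive on polylysine coverslips, using identically stained unlabeled particles for the cutoff. Both groups will receive that same stock. Cells given unlabeled vector will show whether genomes can be distinguished from nuclear background.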